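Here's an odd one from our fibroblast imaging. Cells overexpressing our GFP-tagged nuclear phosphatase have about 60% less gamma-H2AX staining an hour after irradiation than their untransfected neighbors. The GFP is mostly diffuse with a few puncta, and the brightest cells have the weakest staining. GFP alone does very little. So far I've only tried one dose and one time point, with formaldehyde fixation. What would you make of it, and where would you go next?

My best bet is that the phosphatase really is lowering gamma-H2AX, either directly or by damping ATM signaling. The expression dependence and GFP control support that, though altered cell cycle, general overexpression stress or the protein masking the epitope could look similar.

I'd go in this order:

1. Compare wild type with a catalytically dead mutant at matched nuclear GFP intensity. If the mutant also works, suspect binding or stress.
2. Fix unirradiated cells and samples at 5, 15 and 30 minutes and 1, 4 and 24 hours after 2 Gy. A weak initial rise suggests impaired formation, while a normal rise and early fall suggests faster removal. Include EdU and DAPI to compare within cell cycle phases.
3. Stain for phospho-ATM and phospho-KAP1. If they also drop, look upstream or at broad specificity.
4. Blot histone extracts from sorted GFP-positive and negative cells. Denaturation removes masking, so a real loss should persist.

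Measure total nuclear intensity as well as foci, and favor modest expressers. If the effect holds, test whether knockdown prolongs gamma-H2AX and whether purified enzyme dephosphorylates it. Run a neutral comet assay before claiming faster repair, since the mark can disappear while breaks remain.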